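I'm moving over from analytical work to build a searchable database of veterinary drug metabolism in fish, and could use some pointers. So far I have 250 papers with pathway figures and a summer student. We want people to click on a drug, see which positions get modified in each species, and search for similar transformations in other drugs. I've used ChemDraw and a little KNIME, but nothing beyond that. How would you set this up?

I'd store each transformation as a parent and metabolite pair with mapped atoms, since both highlighting and searching follow from that. Pilot it on 20 varied papers, after checking MetaPath for existing fish pathways.

1. Make linked tables for compounds, transformations and observations. Observations hold species, tissue, dose, route, water temperature, identification confidence and reference.
2. Have the student draw each parent once in ChemDraw, edit copies into metabolites and export SMILES. DECIMER can read figures, but needs checking. Record uncertain positions as sets of candidate atoms, and flag multistep arrows.
3. Standardise structures with KNIME's RDKit nodes, stripping salts and finding duplicates by InChIKey.
4. Map each pair by maximum common substructure in RDKit or with LocalMapper, either of which needs a little Python, and extract changed atoms. Avoid RXNMapper here: your pairs omit co-reactants, and it can map existing atoms onto added groups, highlighting false sites. Review conjugations and cleavages by eye. Keep one fixed atom numbering per drug so species can be compared.
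5. Label each transformation from a controlled list, and calculate reaction difference fingerprints for similarity searching.
6. Use SQLite with a Streamlit interface, with RDKit drawing the highlighted sites. DataWarrior is easier if a shared desktop file would do.

Distinguish "looked for but not found" from "not studied", or gaps will look like species differences. Aim for a working pilot in three weeks, and check the student's stereochemistry and site assignments against the paper's text before scaling up.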